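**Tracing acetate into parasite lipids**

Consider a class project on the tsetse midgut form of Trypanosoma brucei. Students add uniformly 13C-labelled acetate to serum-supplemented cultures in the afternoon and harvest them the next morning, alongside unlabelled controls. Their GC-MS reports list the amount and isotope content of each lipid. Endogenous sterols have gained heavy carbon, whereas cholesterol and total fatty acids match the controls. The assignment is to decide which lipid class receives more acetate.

Enrichment is a proportion, so it cannot rank amounts by itself. It is tempting to expect the most plentiful lipid to label best, but serum can supply much of that lipid. With fatty acids several times more abundant than sterols, the same delivery of acetate can visibly label sterols and leave fatty acids within background scatter.

Begin by dividing an independent estimate of incorporated tracer carbon by each pool's total carbon. Where the result is close to control variation, measure radioactivity instead.

Supply 10^8 cells with 10 µCi of [1-14C]acetate in 5 ml of medium containing 4 mM acetate for 16 hours. Keep glucose, threonine and leucine constant, since competing carbon sources affect the split. Heat the extracted lipids for an hour at 80°C in 40:1 methanol and sulfuric acid, then resolve sterols and methyl esters on a thin-layer plate. Each band's dpm, divided by dpm per nmol of total medium acetate, gives nanomoles retained. Express these per hour per 10^8 cells.

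Comparable incorporation is likely. Dilution is the probable explanation for the flat spectra, but it remains unproven and can be explored by repeating the labelling with delipidated serum.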